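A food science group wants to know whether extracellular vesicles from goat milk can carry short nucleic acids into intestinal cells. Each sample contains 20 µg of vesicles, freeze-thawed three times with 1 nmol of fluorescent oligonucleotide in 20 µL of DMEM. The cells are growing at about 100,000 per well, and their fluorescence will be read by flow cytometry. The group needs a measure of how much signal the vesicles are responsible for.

Loading leaves a small vesicle-associated pool of oligo and, probably, a much larger free pool. Assuming their contributions roughly add, cell fluorescence is

F(mixture) = A + U + V,

where A is autofluorescence, U comes from free oligo, and V depends on vesicles.

Ultracentrifugation aims to remove U, but it also leaves only a fraction r of the loaded vesicles. If signal scales with dose,

F(washed) ≈ A + rV.

With so few micrograms, one spin can bring r near zero, making a working carrier look inactive.

Now consider oligo alone at the same input. Because loading barely depletes the free pool,

F(free) ≈ A + U, so V ≈ F(mixture) − F(free).

This estimate requires no recovery step. Add the entire unspun mixture to cells in a final 250 µL of medium with vesicle-depleted serum. Give controls the same buffer and 1 nmol of oligo, making both 4 µM. After 4 hours, wash the cells, measure, and subtract.

A positive V proves neither encapsulation nor cytosolic delivery. If U overwhelms V, scale up, purify, and verify recovery.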